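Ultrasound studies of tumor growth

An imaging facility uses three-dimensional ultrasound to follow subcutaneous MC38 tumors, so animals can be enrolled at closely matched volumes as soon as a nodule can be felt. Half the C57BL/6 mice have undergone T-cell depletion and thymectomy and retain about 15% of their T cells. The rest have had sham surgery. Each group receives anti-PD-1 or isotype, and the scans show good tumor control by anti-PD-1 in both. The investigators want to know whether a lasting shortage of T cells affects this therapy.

Pilot anti-PD-1 against isotype at several starting volumes, including 100–200 mm³, in both kinds of host. The surviving T cells are functional and can apparently control a tiny immunogenic tumor, so precise imaging and careful matching may have no difference to reveal. If a larger size separates the hosts, use it.

If none does, particularly when advanced tumors resist treatment even in shams, add chemoradiotherapy:

1. Grow thigh tumors to 100–150 mm³ and randomize each host group to antibody or isotype on day 0.
2. That day, give every arm 12 Gy locally, with the body shielded, and cisplatin at 4 mg/kg intraperitoneally.
3. Inject antibody or isotype at 10 mg/kg intraperitoneally on days 2, 5 and 8.
4. Scan three times weekly until the humane endpoint, and test host × treatment × time on log volume in a mixed model.

Released antigen probably makes T-cell expansion limiting, so shams can benefit while severely depleted mice do not. Evidence is limited, and laboratories disagree about whether large MC38 tumors respond to antibody alone. Confirm that your shams benefit, and restrict conclusions from this regimen to blockade after chemoradiotherapy.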